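An unstained cell seems to say that an antibody fragment cannot recognise the outside of its receptor. Yet some such fragments bind there once a particular drug is added. They can touch receptor and drug together, so the drug-free test lacks part of their target.

Similarly, a mutant immune signalling protein may bind poorly to one receptor chain in isolation, yet attach well to cells with the complete receptor, probably through another chain. Both tests can understate binding, probably by leaving a contributor out.

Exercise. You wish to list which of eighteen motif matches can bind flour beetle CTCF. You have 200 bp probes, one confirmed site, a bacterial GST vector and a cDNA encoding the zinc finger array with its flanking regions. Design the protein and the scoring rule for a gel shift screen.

Solution. Trimming the protein to its recognition domain could also leave a contributor out. The flanks would correspond to the drug or second chain, and the list would come out too short. Here the possible helper belongs to the same molecule, so it must be included at cloning.

Drosophila CTCF's fingers miss sites that the full-length protein binds, possibly through lost contacts or poorer folding. In the beetle, that is grounds for a comparison. Screen with full-length GST-CTCF, whose fly counterpart is active from E. coli, and test the fingers alongside at equal molarity, starting near 1.7 pmol. Include GST alone and unrelated DNA. Score fingers-only failures as inconclusive, and reject only candidates left unshifted by a full-length titration that shifts the confirmed site.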